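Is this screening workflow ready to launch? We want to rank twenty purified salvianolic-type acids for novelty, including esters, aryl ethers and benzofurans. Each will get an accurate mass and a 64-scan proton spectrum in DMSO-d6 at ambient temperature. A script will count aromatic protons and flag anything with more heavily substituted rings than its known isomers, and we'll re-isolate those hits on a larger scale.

Your score rewards missing peaks, so anything that conceals a peak will look like a discovery. A resonance can become too wide to pick when its nucleus moves between environments at an intermediate rate. Other lines stay narrow, so the spectrum still passes quality checks.

That mechanism is only a suggestion for salvianolic-type acids, but their aromatic and oxymethine signals really can vanish in DMSO-d6. Your aryl ethers are the chief suspects, particularly where the ether adjoins a carboxyl group. You could spend weeks re-isolating a known compound.

Make the script treat each C–H count as "at least this many". Have it hold back any sample whose C–H and independently assigned exchangeable protons fall short of the formula. Give those tubes a few microlitres of D2O, rerun them, and count emerging peaks. For any that remain incomplete, acquire HSQC and HMBC near 328 K before scoring ring substitution.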